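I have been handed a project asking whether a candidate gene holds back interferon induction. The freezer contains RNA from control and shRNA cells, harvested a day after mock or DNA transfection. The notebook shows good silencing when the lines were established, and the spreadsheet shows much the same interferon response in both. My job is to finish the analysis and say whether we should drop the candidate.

Silencing was only checked in resting cells. Stimulation can bring a silenced transcript back even while its level in controls stays flat, so I may be comparing two lines that no longer differ. I will measure the target in all four groups of harvest RNA. With ΔCq as target minus reference, I will calculate the remaining fraction, 2^−(ΔCq_knockdown − ΔCq_control), separately for mock and DNA. Recovery is not a given, but if that fraction nears 1 after DNA, I will call the result inconclusive and retest with a knockout or acute inhibitor.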